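## Cells that differentiate in pellets can die in a gel

A serum-free medium that supports cells in aggregates does not necessarily keep them alive when they are dispersed in a hydrogel. Human bone marrow mesenchymal stem cells (MSCs) expanded in the defined, serum-free medium SPE-IV differentiate toward cartilage as pellets in a serum-free chondrogenic medium containing insulin-transferrin-selenium (ITS) and growth factors. In agarose, that same medium fails to keep them alive.

Successful pellets therefore do not justify reusing the medium unchanged in gels. Chondrocytes (cartilage cells) appear to survive these conditions in agarose, so a chondrocyte control may also give false reassurance.

The cause is unknown. Lost cell contact and anchorage is one possibility, and embedding stress combined with abrupt withdrawal of the expansion medium is another.

## Keep 5% expansion medium during induction

Add 5% SPE-IV to the chondrogenic medium from embedding onward. This maintains good viability at day 10 and still permits differentiation. The following conditions work:

1. Prepare high-glucose DMEM with 5% SPE-IV, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3.
2. Embed first-passage cells in 2% low-melting agarose at 9 million cells/mL, and culture them as 100 µL disks.
3. Change the medium daily for three days, then every two to four days until day 21.

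At day 21, most live cells recovered from the gel contain cartilage-specific procollagen IIB, although the gel shows no extracellular type II collagen. How well viability holds beyond day 10 isn't established. About half the cells released by digesting the gel at day 21 are dead, which could reflect either the release itself or late death in culture, so judge survival in intact gels.

## Other media, hydrogels and cell sources

Neither the problem nor the rescue is established for other expansion media, hydrogels or MSC sources. SPE-IV-expanded MSCs from fat, dental pulp and umbilical cord do not differentiate toward cartilage even as pellets in the original chondrogenic medium.

If your system differs, try 5% of your own expansion medium as a starting point to adjust. Cast a few gels from one batch of cells and culture them with and without it. Compare live/dead staining in the intact gels at day 10.

For marrow MSC pellets, the chondrogenic medium without SPE-IV is sufficient for differentiation. When you move SPE-IV-expanded marrow MSCs into agarose, include 5% SPE-IV from the start and keep it in throughout induction.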